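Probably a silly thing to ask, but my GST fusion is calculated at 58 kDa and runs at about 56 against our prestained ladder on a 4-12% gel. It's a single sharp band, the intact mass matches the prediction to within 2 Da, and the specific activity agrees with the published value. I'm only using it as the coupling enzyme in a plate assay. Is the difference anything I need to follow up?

No, there is nothing to follow up. A 2 kDa difference at 58 kDa is about 3%, well within the 5 to 10% uncertainty of sizing by SDS-PAGE. Prestained markers are only approximate, and their apparent sizes shift with the gel and running buffer.

Your intact mass is far more accurate and rules out a truncation, while the sharp band and specific activity show that the prep is in good shape. Note that it runs at about 56 kDa for comparison with future batches, and go ahead with the plate assay.

As with any coupling enzyme, use enough that doubling it leaves the measured rate unchanged, and store it in single-use aliquots to keep your plates consistent.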